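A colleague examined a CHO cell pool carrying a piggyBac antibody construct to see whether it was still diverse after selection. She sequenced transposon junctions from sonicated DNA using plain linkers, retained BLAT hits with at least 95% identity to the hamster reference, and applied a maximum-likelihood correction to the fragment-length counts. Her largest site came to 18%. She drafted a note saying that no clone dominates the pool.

The conclusion is premature, because both analysis choices can conceal dominance. Where the CHO flank differs from the hamster reference, nearly every read from that insertion may fail the identity filter. The site disappears, and the remainder still add up to 100%. A large clone that does survive can exhaust the possible shear lengths and stay underestimated despite the correction.

She should remap with BWA-MEM, dropping the identity cutoff. Reads should have three exactly matching genomic bases at the junction, at least 60 aligned bases, and high mapping quality if they overlap repeats. Ambiguous hits belong in a separate report. After merging positions within about seven bases, she should inspect any site that appears or rises sharply.

With plain linkers, her best check is each site's share of raw reads, allowing for PCR bias. A read share far above the fragment share suggests saturation. Future libraries should carry unique molecular identifiers.

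Evidence for these effects is narrow, so she should test subclones of measured copy number k, expecting k sites near 1/k each. A multicopy clone splits its signal, so even a true 18% site could belong to a dominant clone.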